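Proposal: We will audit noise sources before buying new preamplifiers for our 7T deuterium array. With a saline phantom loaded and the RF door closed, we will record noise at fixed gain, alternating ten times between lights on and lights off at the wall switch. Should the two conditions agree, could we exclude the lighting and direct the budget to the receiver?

Review: The argument rests on a control in which the suspect is nominally disabled but still connected. Such controls often retain some activity, and a sensitive measurement can respond strongly to it. Electrophysiologists meet this when they replace chloride to silence an unwanted current in white blood cells. The substitute ions still carry some, which inflates the small current under study.

Your wall switch may be a similarly partial measure. Dark lighting can add noise at the deuterium frequency, probably because its drivers and power supplies remain live. That noise would enter both conditions, however often you alternated them. Agreement would show only that the switch makes no difference, and you might buy preamplifiers to cure a problem in the ceiling.

Please add a third condition, with the lighting isolated at its circuit breaker, which may be in the technical room. Have facilities confirm that oxygen monitoring, ventilation, the intercom and emergency lighting remain available. Repeat all three conditions without transmitting, and divide each channel's noise standard deviation by its breaker-off value. Exclude the lighting only if those ratios stay at one and the spectra and channel covariance agree. If isolation is repeatably quieter, keep the breaker off when you assess the receiver.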